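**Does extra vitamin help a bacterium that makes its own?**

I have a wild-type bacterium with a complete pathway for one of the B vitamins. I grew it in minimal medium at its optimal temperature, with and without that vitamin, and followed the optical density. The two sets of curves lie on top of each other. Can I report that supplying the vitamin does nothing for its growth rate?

**Best answer:** Such curves arise when making the vitamin does not limit growth, and that can change with temperature. The benefit can vanish at the optimum. Biotin may do nothing for *Staphylococcus aureus* at 37°C, yet make it grow roughly half again as fast at 30°C.

Repeat your comparison below, at and above the optimum, using vitamin-free base medium and washed, heavily diluted cells. Calculate each doubling time as ln2 divided by the exponential-phase slope of ln(blank-corrected OD) against time. Results are mixed between labs, so check your own strain and report each temperature.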